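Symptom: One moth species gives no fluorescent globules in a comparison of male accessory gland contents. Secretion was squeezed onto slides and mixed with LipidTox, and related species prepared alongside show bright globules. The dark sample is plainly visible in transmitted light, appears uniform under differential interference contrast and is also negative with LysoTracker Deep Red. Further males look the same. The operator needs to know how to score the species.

The standard reading is to score a controlled negative as absent, which can fail when dye must cross an intact gland wall that excludes it in some species. Here the secretion was mixed directly with dye, so that flaw does not apply and no puncturing is needed.

Score the species as absent. The sample is visibly there, the relatives validate the preparation, and the second dye and label-free images agree. Report "no detectable neutral lipid structures," which leaves open the possibility of polar or finely dispersed lipid.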